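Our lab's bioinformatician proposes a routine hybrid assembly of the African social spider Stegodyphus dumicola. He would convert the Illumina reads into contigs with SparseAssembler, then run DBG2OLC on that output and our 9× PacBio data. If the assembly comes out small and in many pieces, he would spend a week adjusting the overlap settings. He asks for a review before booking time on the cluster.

Most people would start as he does, supplying every contig and then adjusting parameters, because throwing away sequence seems a poor way to enlarge a genome assembly. Yet for this species with 9× PacBio reads, the full contig set produces a smaller, more fragmented result than a set trimmed by depth and length. The contigs act as landmarks for overlapping the long reads, so discarding one need not remove its region from the assembly.

He should change the input first. A scatter plot of read depth against contig length will show the depth shared by most long contigs. He should remove contigs of 300 bp or less and, as a first setting, those below half or above one and a half times that depth. Most contigs will go. Very deep ones might be collapsed repeats that connect unrelated reads, but that explanation is only a guess.

He should book the run with both filters in place, set `LD 0` so the compressed reads are computed afresh, and keep all quality-passed Illumina reads for polishing.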